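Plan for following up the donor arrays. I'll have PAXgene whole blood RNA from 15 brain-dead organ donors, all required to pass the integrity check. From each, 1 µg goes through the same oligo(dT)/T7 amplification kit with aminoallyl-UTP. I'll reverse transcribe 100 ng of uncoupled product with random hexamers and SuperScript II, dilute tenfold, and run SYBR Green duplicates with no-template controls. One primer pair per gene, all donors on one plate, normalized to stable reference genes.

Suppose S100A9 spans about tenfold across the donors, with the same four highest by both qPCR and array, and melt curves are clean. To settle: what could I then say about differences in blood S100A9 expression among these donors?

The main thing to weigh is that your qPCR template is amplified RNA, so any distortion introduced during amplification could appear on both platforms. T7 amplification does favour some transcripts and shortens products towards the original 3′ end. However, those biases depend mostly on sequence, and you are comparing the same amplicon across donors, using intact RNA, equal input and one kit. A consistent bias cancels in that comparison. With 1 µg of input and a transcript as abundant as S100A9, random sampling is negligible. Residual donor-specific effects, including those from differing globin content, might be roughly twofold at the outside, enough to swap close neighbours but not to create a tenfold range.

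The aminoallyl groups are similarly unlikely to matter. Uncoupled product can be reverse transcribed, random hexamers suit its antisense orientation, and any modest loss of efficiency should be similar among donors and largely absorbed by the reference genes.

Cell composition affects the interpretation more. S100A9 comes mainly from neutrophils and monocytes, whose proportions can vary considerably after brain death and steroid treatment. That could account for a substantial part of the spread, but it would still be a real difference in the blood's RNA. Differential counts would help if you later want to explain it.

With clean melt curves and negative no-template controls, you could say that relative S100A9 mRNA abundance in whole blood really differs among these donors, by about an order of magnitude, and that the same four are highest by two measurement methods. State that the qPCR used amplified RNA, and avoid ranking donors separated by small differences. You don't need to repeat it on unamplified RNA to support that conclusion. It would not, by itself, show higher expression per cell, higher protein levels or an effect caused by brain death.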